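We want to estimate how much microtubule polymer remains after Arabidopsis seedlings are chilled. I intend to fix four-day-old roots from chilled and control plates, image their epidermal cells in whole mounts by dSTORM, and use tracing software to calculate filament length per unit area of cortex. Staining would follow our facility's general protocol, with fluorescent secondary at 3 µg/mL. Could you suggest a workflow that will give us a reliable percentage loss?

Your percentage depends first on the staining, so lower the secondary to about 0.04 µg/mL, with primary at 1.0 µg/mL. Surplus fluorescent secondary increases background and reduces localization precision in intact Arabidopsis roots. Going by bench experience, rather than matched tests, the 1-10 µg/mL used for animal cells can leave no clear filaments. Your software could read that as missing polymer. The same experience says that overdilution leaves filaments incomplete, which would also shorten the traces.

Not all labs get the same result, so on the first run stain unchilled roots at 0.04, 0.1 and 3 µg/mL. Judge continuity in these controls, since gaps in chilled roots could be real.

For the experiment, use identical illumination just below the critical angle and identical tracing thresholds. Divide traced length by cortical area for each root, average within treatments, and calculate the loss as 100 × (1 − chilled/control).

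Expect a dilute condition to give the best precision with unbroken control filaments. Choose by that test, and stain both treatments together at the selected concentration.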